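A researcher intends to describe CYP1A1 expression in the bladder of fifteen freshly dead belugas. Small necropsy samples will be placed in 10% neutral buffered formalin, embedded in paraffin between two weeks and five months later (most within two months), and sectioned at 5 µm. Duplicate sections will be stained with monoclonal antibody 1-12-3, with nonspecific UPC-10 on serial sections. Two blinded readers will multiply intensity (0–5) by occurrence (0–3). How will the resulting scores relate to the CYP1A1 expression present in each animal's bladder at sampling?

The main question is whether unequal time in formalin could alter staining independently of CYP1A1 content. Formaldehyde cross-links proteins and can mask epitopes, and a monoclonal antibody depends on a single site. Neither UPC-10 nor blinded reading would reveal such a loss, since these address nonspecific binding and observer bias.

The likely size of the effect matters, however. Small samples are penetrated quickly, and much of the cross-linking occurs within the first days to a week or so. Every sample here will have passed that stage, so the comparison is among thoroughly fixed tissues, most within the narrower range of two to eight weeks. Buffering limits acid damage, and 1-12-3 is an established antibody for CYP1A in formalin-fixed, paraffin-embedded tissue. Further masking is possible, but to reorder the animals substantially it would have to remove about a whole intensity grade or make positive cells undetectable. That is not the likeliest outcome, although a plot of score against fixation time would be a simple check on the few longest-stored samples.

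Postmortem deterioration could also lower scores, particularly if the urothelium sloughs. Fresh carcasses make substantial protein loss unlikely, and missing epithelium would be visible in the sections and should not be scored as negative.

The scores should therefore give a reasonable semiquantitative picture of CYP1A1 protein at sampling, showing which bladder cell types express it and broadly ranking the animals, with fixation time unlikely to dominate. The 0–15 scale is ordinal and can saturate, so a score of 12 does not imply twice the protein of a score of 6, and differences of a point or two carry little weight. For the intended description, the plan is sound.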